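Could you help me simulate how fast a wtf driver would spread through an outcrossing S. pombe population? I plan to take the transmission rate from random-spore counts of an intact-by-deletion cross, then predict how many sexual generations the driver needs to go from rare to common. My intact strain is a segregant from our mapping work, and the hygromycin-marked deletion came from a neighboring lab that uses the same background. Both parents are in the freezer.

First establish that your transmission rate belongs to the driver alone, because any error will compound over generations. Gene conversion in a past cross could have made a paralog into a suppressor in either stock, and your model would then predict spread that is too slow.

1. Thaw both parents. Choose the paralogs whose proteins most resemble the driver's poison, especially antidote-only ones.
2. Sanger-sequence those entire genes and the target locus, amplifying from unique flanking DNA. Consider long reads if there are many.
3. Compare the alleles with each other, the reference and the driver for copied tracts, altered repeat counts and changed C termini.
4. Delete any suspect in both parents, and measure transmission with and without it. Sequence alone cannot prove suppression, and the frequency of these events is unknown.
5. Calculate the killed fraction of unprotected spores, k = 2 − 1/T, using transmission T from the suppressor-free cross.

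Build the simulation on that k. If your population should include a suppressor, model it as a separate locus, with T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting full protection.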